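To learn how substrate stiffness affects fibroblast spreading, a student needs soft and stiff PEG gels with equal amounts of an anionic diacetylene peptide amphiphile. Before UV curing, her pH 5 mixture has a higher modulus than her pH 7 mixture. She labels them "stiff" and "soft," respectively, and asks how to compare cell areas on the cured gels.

Cured stiffness depends heavily on how well the diacetylenes polymerize, which apparently requires a packing geometry that stronger assembly does not guarantee.

Question 1. Can she analyze cell area using her labels?

She cannot yet. Acid can strengthen the uncured material while reducing polymerization, so curing could reverse the ranking and, with it, her biological conclusion.

Question 2. How should she find conditions for the stiff substrate?

She should start with the liquid at pH 7, bracketed by pH 5 and 9, using 5 mM amphiphile and no added salt. After matched exposures spanning 30 seconds to an hour, she should compare integrated absorbance at 400–700 nm, refine around the maximum, and adjust all gel components to that pH. This check matters because evidence for a neutral optimum is sparse.

Question 3. What should cell area be plotted against?

She should use the measured modulus after curing to a plateau and soaking in culture medium, since salt solutions can soften these gels severalfold. Readings at 1 Hz and 0.1% strain before and after irradiation, with a nonpolymerizing control, establish how much polymerization contributed.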